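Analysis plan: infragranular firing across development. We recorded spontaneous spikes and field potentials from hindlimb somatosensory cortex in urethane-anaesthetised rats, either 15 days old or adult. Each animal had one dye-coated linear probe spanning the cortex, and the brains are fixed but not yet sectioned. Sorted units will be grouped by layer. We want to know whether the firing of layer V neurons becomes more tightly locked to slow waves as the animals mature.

Layers will be assigned separately for each age, using dye tracks corrected for shrinkage. Adult delta waves reverse near 400 µm and are most negative in layer V. At days 14–16, they reverse gradually around 750–900 µm (layers IV–V) and are most negative in layer VI. Layer thickness is already adult-like, but middle-layer synaptic currents are immature. Copying or scaling adult landmarks would therefore label juvenile layer VI units as layer V, confounding age with layer. Because these depths rest on few animals, we will check each reversal against its track before comparing phase locking.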